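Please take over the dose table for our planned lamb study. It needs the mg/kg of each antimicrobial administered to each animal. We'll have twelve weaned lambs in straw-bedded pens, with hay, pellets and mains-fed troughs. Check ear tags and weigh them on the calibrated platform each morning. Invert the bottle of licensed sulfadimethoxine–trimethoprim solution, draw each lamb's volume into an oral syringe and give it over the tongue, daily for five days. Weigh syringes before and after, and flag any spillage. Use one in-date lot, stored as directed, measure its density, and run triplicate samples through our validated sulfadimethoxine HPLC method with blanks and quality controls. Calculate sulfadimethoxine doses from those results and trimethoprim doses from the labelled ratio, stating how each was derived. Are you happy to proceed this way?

What I need for each table entry is the amount of product delivered, its drug concentration and the lamb's weight that morning. The change in syringe mass divided by the measured density gives the delivered volume, already allowing for residue in the syringe. Dribbling would make that an overestimate of what was swallowed, but spillage is flagged.

The step that deserves most thought is calculating trimethoprim without assaying it. That would mislead if the two drugs could separate before reaching the animal. In a suspension they might settle differently, and after dilution into drinking water one might precipitate or degrade faster. Here the product is a licensed solution, given directly from one in-date lot stored as directed, so each portion should contain both drugs in the manufactured proportion. The sulfadimethoxine assay cannot confirm trimethoprim content, but batch release limits should keep the discrepancy to roughly several percent. Since the table states how each figure was derived, a second assay would add little.

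I also wonder about the rumen, which is functional in weaned lambs. Trimethoprim can be degraded there and is cleared quickly in ruminants, so the ratio in blood may differ greatly from that in the bottle. This would matter for a claim about exposure or efficacy. The table reports milligrams administered per kilogram, however, and nothing that happens after swallowing alters that quantity.

Could the housing introduce another source of error? The troughs carry mains water and play no part in dosing, so differences in drinking are irrelevant. Lambs might pick up some excreted drug from straw, but that should be minor and is separate from the administered dose. Gut fill and growth will shift body weight, which consistent morning weighing handles adequately.

I am happy to proceed as planned. I am confident that the risk of a materially wrong dose is low, with sulfadimethoxine reported from the assay and trimethoprim identified as calculated from the labelled ratio, just as you propose.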